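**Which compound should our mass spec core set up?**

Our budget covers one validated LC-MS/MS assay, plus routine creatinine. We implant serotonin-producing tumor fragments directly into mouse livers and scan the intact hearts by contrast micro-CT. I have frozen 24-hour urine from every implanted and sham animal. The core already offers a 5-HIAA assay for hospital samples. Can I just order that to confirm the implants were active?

**Best answer:** Ask for unconjugated serotonin, with deuterated serotonin as the internal standard. Mouse 5-HIAA can look ordinary even when liver tumors are thickening the right heart valves, so the hospital assay risks a false negative. Serotonin itself can be several times higher than in shams, though still at trace levels, so have the core verify sensitivity on sham urine. Calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compare groups, and plot it against your CT valve volumes. Labs disagree on how generally this holds, so try both assays on a few spare aliquots first.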